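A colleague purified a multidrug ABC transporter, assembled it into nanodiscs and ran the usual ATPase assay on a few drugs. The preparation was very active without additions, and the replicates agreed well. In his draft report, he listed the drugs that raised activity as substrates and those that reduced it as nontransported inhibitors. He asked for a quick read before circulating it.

The measurements may be sound, but the inhibitor list does not follow from them. If a fraction f of transporters cycles with drug bound, the rate is approximately (1 − f) × v_empty + f × v_loaded. A decrease shows only that loaded transporters cycle more slowly than empty ones. They may still be carrying the drug.

Reconstitution can decide which cycle is faster. With ABCG2, topotecan raises the low basal rate in liposomes and reduces the high one in nanodiscs. The discs have not simply run out of capacity, because the smaller estrone-3-sulfate stimulates in both. Topotecan probably slows closure, although that is inferred from structures and may not extend to other transporters.

He should retitle the list "reduces hydrolysis in nanodiscs" and then test those drugs over a concentration range in proteoliposomes and a new disc batch. Each preparation needs drug-free, known stimulator and known inhibitor controls. He should report absolute rates, since a lowered disc rate may exceed a stimulated liposome rate. The word "nontransported" must wait for a direct uptake measurement of each drug, which competition with a labeled substrate cannot replace.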